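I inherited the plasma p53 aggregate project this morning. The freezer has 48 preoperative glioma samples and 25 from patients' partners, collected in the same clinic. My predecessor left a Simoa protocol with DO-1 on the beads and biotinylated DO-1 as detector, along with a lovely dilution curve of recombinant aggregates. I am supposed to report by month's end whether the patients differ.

What would this sandwich see in a healthy partner? It needs just two copies of the epitope, and ordinary p53 comes as dimers and tetramers. I have no grounds to assume those fall apart in plasma, so I should expect bright controls that hide any difference. The dilution curve cannot reassure me, since it never asked the assay to ignore normal p53.

I need detection to depend on misfolding. I'll keep the beads and order biotinylated PAb240, whose site opens up on unfolding.

Before spending the collection, I'll split ten patient and ten partner samples between the two detectors, include blanks, and compare ROC areas. I'm writing my rule down now: I take the detector that separates the groups with partners close to blank. That will probably be PAb240, though I expect it to look worse on the recombinant stock, which becomes just my positive control.

Unfolded monomers could register too, so I'll book super-resolution imaging of pull-downs, with denatured monomer for size comparison. Any cutoff stays provisional until it holds in another clinic's samples.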